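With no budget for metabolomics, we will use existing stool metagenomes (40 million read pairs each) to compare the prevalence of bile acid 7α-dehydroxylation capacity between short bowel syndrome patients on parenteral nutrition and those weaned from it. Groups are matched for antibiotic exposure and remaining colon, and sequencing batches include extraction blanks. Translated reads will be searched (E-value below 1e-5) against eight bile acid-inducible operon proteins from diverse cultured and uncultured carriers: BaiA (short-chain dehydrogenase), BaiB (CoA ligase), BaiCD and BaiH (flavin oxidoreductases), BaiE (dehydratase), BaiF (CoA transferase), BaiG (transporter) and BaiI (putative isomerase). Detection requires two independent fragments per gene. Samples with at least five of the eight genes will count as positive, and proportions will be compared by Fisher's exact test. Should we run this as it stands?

The comparison requires a positive call to distinguish communities that carry the pathway from those that lack it. Matching addresses antibiotics and remaining colon, while extraction blanks address contamination.

Depth can be estimated. A carrier at 0.01% of 40 million pairs contributes 4,000 fragments, or about one per kilobase of a 4 Mb genome. Detection therefore begins around 0.01–0.02% of reads. Host DNA would raise that floor as a share of bacteria, but the depth is adequate for prevalence above a stated limit.

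Specificity depends on what else the queries match. An E-value of 1e-5 establishes that a read is probably homologous to a query, without establishing shared function. Short-chain dehydrogenases, CoA ligases, flavin oxidoreductases, CoA transferases and transporters are widespread in gut bacteria that cannot 7α-dehydroxylate, including the enterobacteria and lactobacilli that often dominate in short bowel syndrome. With only Bai proteins in the database, reads from those relatives have no better match available.

These families account for BaiA, BaiB, BaiCD, BaiH, BaiF and BaiG, which is six genes when only five are required. A sample could thus pass with no carrier present and no match to the more distinctive BaiE or BaiI. Requiring two fragments does not help, because abundant homologs supply many, and the five genes need not come from the same organism. Blanks would remain clean because the misleading DNA belongs to the sample.

The expected result is positivity approaching 100% in both groups, which could conceal a large real difference. Fisher's test would be valid arithmetic on the wrong classification. A tighter E-value alone is an unreliable repair, since conserved regions of other family members can also score strongly.

The analysis should therefore not run as it stands, although the existing data remain usable. First, search competitively against both true Bai proteins and their non-Bai relatives, retaining reads that clearly favor Bai, with per-gene identity cutoffs set using simulated reads from known carriers and noncarriers. Second, require BaiE among the five detected genes. Then compare the proportions by Fisher's exact test as planned.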